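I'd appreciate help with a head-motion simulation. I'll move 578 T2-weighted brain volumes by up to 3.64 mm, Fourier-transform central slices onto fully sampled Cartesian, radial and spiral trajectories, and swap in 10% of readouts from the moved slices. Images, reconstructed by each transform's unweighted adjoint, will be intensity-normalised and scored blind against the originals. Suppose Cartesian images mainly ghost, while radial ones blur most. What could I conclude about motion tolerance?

Suppose the simulation ranked radial imaging as least tolerant of motion, and that ranking proved wrong despite full sampling, matched movement and blind scoring. The fault would have to lie in a step that treats the trajectories differently even when nothing moves. Reconstruction by the unweighted adjoint is such a step.

On a uniform, fully sampled Cartesian grid, the adjoint equals the inverse apart from a scale factor, so a motionless image returns essentially unchanged. Radial spokes all cross the centre of k-space, making sampling density proportional to the reciprocal of spatial frequency. The adjoint adds up these samples without correcting for their crowding, and therefore acts as a strong low-pass filter. For an image 256 pixels wide, the finest detail is underweighted roughly a hundredfold relative to the coarsest structure. Spiral images are also affected, to a degree set by their particular density profile.

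None of the safeguards detects this. Full sampling leaves the density uneven, intensity normalisation cannot restore the balance between frequencies, and blinded scorers will faithfully record blur whatever its origin. The effect is also likely to dominate. With 90% of readouts unchanged, a displacement of at most 3.64 mm should add fairly mild streaks or edge doubling to a properly reconstructed radial image, whereas the missing weighting blurs the whole image every time.

The result would therefore support no ranking of motion tolerance. The Cartesian ghosts are real motion artefacts, but most of the radial blur would appear with no movement at all. The non-Cartesian data should be reconstructed with density compensation, such as ramp weights for radial and Voronoi weights for spiral, or by converged iterative least squares. Each trajectory should first reproduce the original at zero motion, and its moved images should then be scored against that baseline. Radial may well prove as tolerant as Cartesian, or more so.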